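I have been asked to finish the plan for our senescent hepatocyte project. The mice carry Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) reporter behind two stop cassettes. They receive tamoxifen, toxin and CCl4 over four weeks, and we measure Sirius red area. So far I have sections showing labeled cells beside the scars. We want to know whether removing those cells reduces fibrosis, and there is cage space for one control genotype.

The collagen on these slides will come from every source of injury, including unintended toxin killing. Dre removes its stop throughout the hepatocyte lineage, leaving that huge population behind one cassette. Slight read-through could let weeks of toxin scar the liver without any Cre.

My instinct is to match the p16 knock-in and omit Dre. But those controls would escape this damage, so helpful ablation would look weaker and neutral ablation could look harmful.

I will therefore use Alb-DreERT2; DTR littermates lacking p16-CreERT2, with identical tamoxifen, toxin and CCl4. Withholding tamoxifen or toxin would hide the background. I will also score each zone, since CCl4 mainly injures zone 3, and extra collagen in zones 1 and 2 would be suspicious.

The evidence is thin and leak is only a proposed cause, so I will first run this genotype without CCl4, with and without toxin, checking ALT, cell death and collagen. My report will say that the p16 knock-in and Cre effects remain unmatched.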